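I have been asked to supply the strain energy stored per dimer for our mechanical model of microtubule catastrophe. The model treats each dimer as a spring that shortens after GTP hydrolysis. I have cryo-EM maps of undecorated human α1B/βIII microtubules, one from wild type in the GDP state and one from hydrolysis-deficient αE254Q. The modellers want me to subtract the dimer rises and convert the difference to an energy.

Energy scales with displacement squared, so my reference matters. Pure αE254Q curves, grows and nucleates too fast, and expands about 0.8 Å against the best mimic's 1.7 Å. I would probably underestimate the energy roughly fourfold.

I need a new, undecorated map. I will start with 20% αE254Q and 80% αE254N, tune the ratio to wild-type growth speed, and independently check nucleation, stiffness and protofilament number. Meanwhile, I will give the modellers 1.7 Å provisionally, labelled as a mimic's value because the native cap lacks a high-resolution structure.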